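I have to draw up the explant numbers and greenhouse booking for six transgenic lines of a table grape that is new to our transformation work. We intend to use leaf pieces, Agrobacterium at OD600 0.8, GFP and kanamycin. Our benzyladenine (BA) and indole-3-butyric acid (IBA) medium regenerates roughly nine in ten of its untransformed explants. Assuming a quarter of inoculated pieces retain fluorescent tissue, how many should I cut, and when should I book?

Multiplying the two rates suggests about thirty explants. But that carries a rate measured before a treatment over to the population left after it, and such a population may respond quite differently. My nine in ten describes leaves free of infection and selection. For transformed grapevine cells on the same medium the figure can be zero, though no one knows the mechanism. I could be paying for an empty bench, however many pieces I cut.

So the schedule has to begin with a medium screen on inoculated, kanamycin-selected explants. It must include another auxin, since one cultivar yields transgenic shoots with indole-3-acetic acid (IAA) and gains nothing from higher IBA. I'll centre on its provisional optimum, 2.5 mg/L BA with 0.4 mg/L IAA, adding 0.3 and 0.5 mg/L and a small control on our recipe. Each candidate gets 150 explants across batches, for a 95% chance of at least one shoot at a 2% rate, and stays unchanged from preculture through shoot formation. I'll size production from the winner's independent fluorescent shoots, allow for most failing to become plants, and book once shoots are rooting.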